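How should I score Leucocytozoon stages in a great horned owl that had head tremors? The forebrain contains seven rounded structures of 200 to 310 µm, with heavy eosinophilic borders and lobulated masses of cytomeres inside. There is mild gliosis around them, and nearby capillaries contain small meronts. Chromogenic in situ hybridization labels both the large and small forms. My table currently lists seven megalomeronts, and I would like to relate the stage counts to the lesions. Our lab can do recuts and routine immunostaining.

**Best answer:** Hold that count until you know whether the borders are blood vessel walls. Many ordinary meronts wedged into one vessel can match a megalomeront in size, wall and cytomeres. Miscalling them would distort both stage counts and conceal obstruction that might matter to the lesions. Neither hybridization nor a collagen stain separates the two.

1. Take consecutive 2 µm recuts for H&E, your probe and alpha-smooth muscle actin. Examine additional levels for a central body, the greatly enlarged host nucleus. If Haemoproteus is also present, probe each genus separately, because its megalomeronts have none.

2. Retrieve the actin slide for 20 minutes at 97 °C in pH 6 citrate. Apply clone 1A4 for 30 minutes, starting at 1:500 and adjusting by the section's normal vessels. Look for positive muscle layers or pericytes at each border.

3. Inspect the inner face for flat or cuboidal host cells. They may look epithelial and hold tiny, probe-positive parasites in vacuoles. Ignore a negative endothelial marker unless normal vessels stain.

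4. Search for erythrocytes behind an intact wall and for branch-like protrusions. In particular, follow your infected capillaries to see whether they join the large structures.

5. Check whether the lobules are poorly separated meronts, each with its own cytomeres. Young, pale ones tend to sit peripherally and mature, dark ones centrally.

Above all, require agreement between actin and anatomy across sections. A true capsule may contain actin-positive myofibroblasts, and a torn one may let blood in.

Score concordant structures as "intravascular meront cluster," recording cluster diameter, occlusion, gliosis and inflammation. Score "megalomeront" for one enlarged cell with a central body, and "large exo-erythrocytic structure, stage undetermined" for the remainder.

Support for this approach is still limited, and the lining is only presumed to be endothelium, so photograph the features behind each decision.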